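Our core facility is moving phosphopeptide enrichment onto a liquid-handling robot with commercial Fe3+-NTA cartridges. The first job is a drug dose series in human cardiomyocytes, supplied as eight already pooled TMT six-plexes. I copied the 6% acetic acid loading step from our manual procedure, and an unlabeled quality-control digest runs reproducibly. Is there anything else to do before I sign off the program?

Yes, qualify it with TMT-labeled material. An unlabeled control can bind well while tagged phosphopeptides drain to waste, a problem also seen with TiO2.

Program equilibration and loading with 0.5% acetic acid in water, approximately pH 3. Run halves of one labeled pool through the old and new programs and compare shared precursor areas, since channel ratios are blind to common losses. Obtain percentage recovery from labeled standards dosed before versus after the cartridge. The milder condition comes from homemade silica tips, so confirm it on your resin before committing the eight pools.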